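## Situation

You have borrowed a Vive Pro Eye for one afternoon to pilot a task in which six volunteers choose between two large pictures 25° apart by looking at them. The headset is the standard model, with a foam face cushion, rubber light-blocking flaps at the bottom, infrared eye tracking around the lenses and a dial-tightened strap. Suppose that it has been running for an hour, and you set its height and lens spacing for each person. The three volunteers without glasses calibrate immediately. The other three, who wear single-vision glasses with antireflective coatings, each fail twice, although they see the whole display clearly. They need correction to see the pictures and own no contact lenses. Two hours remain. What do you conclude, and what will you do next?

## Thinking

Three immediate successes make a general fault or poor warm-up unlikely, and height and lens spacing were set for everyone. The failures follow the glasses, but wearing glasses changes both the optics and the way the headset fits.

Fogging is a poor explanation because everyone sees clearly, and single-vision lenses rule out progressive zones. Infrared reflections remain plausible, since coatings designed for visible light can reflect at the tracker's wavelength. However, I know this model is meant to work with most glasses, so three failures out of three make me reluctant to blame the lenses straight away.

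Frames also take up room. They can catch the foam, hold the headset away from the face or fold the rubber flaps inward as it goes on. The tracking hardware sits around the lenses, whereas the wearer looks through their centres. A displaced flap or frame rim could therefore block the tracker while leaving the entire display visible. Your adjustments would not have cleared that, and a second attempt with the same fit would fail in the same way.

Running the task without correction is out because they could not see the pictures, and choosing by head direction would change what you are piloting. But the task needs only a left or right decision, with each picture centred 12.5° from the midpoint. Even a poorly calibrated signal could do that, provided the cameras see the eyes.

My conclusion is that these volunteers have not yet been shown to be untrackable. Obstruction is the cause you can fix fastest, although I am unsure whether it or reflection is responsible. Spend ten minutes refitting one of them, with the flaps folded outward and taped clear and the glasses seated level, then recalibrate. If calibration still fails, keep the last successful one. Either way, check twenty instructed looks at the two pictures and accept the setup if at least nineteen register correctly. Repeat for the other two, then use the remaining time to run everyone who passes alongside the three without glasses.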